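Anyone used to human stem-cell models of the blood-brain barrier might assume that a cell layer is tightest two days after seeding. Layers grown from mouse embryonic stem cells need about a week, for unknown reasons. Tested on the human schedule, perfectly good cultures look leaky.

People selecting proteins displayed on phage customarily stop after three or four rounds. Sugar-binding proteins can gain ground only modestly per round, possibly because they bind weakly and their phages grow slowly, so rare ones are still too scarce to find. In both cases, a stopping point suited to fast performers makes slow ones look incapable.

We ask users to keep these cases in mind when booking.

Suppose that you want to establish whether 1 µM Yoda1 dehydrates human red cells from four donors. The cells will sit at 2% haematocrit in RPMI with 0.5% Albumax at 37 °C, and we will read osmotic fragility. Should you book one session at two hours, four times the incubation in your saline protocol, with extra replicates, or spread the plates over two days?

Two hours sounds generous, but it is scaled from different conditions, and a response that hasn't yet emerged reads just like one that never will. Saline sets your expectations as the human cultures and customary rounds did above. Extra replicates would only make you more confident in wrongly calling the cells unresponsive.

Book the two days. This dose dehydrates red cells within 30 minutes in saline containing 2 mM calcium, but takes about 6 hours to do so detectably in RPMI/Albumax, probably because RPMI has only 0.42 mM calcium. Expect treated and vehicle curves to overlap for roughly 3 hours. The evidence for the exact onset is limited, so bring samples at 0.5, 3, 6 and 24 hours, each with a donor-matched vehicle control. For the first session, also bring a positive control given the same dose for 30 minutes in the calcium saline.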